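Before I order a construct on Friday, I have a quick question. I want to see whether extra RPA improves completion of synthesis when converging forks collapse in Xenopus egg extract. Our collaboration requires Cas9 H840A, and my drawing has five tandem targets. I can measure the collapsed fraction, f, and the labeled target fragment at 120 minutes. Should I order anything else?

Yes, order a one-target plasmid. In egg extract, five targets give plentiful collapse with no detectable completion, so your design could hide repair altogether. One target breaks fewer forks but gives measurable, highly variable synthesis.

Compare them in several independent runs with nuclease-dead controls. Normalize the target fragment to an unnickable fragment and the dead control, then score the excess over the no-repair value, 1 − f/2, corrected for replication efficiency. Characterize any shifted bands. If the array yields less repair per collapse, titrate RPA on the single target.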